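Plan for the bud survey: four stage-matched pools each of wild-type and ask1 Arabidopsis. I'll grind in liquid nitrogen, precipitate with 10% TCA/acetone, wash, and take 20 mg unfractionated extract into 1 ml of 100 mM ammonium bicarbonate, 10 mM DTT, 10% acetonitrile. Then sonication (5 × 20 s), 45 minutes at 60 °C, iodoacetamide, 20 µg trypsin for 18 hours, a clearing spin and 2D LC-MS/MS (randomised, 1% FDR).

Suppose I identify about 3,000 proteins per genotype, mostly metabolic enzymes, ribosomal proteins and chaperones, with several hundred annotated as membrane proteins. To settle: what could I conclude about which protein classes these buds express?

I start by asking what separates my identification list from the proteins actually in the buds. With no detergent, membrane proteins could stay insoluble and leave with the debris. But I digest the whole suspension and spin only afterwards, so trypsin can release soluble peptides from exposed loops and domains even when the rest of a protein stays in the pellet. Acetone washing, sonication and heating should help that access. To undermine a broad survey, the loss would have to remove most of the class, and several hundred membrane annotations among 3,000 proteins argue against that. Some will be peripheral proteins, and I will still undersample small, deeply embedded ones.

Next I wonder about the trypsin, since 20 µg to 20 mg is nominally 1:1,000. The precipitate also contains wall material and starch, so the true ratio to protein is probably several times better, though still lean. Over 18 hours I would expect extra missed cleavages and some lost depth, which would not invalidate the peptides I do identify.

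The larger filter is abundance. Buds probably express well over 10,000 genes, and the instrument preferentially samples plentiful proteins. That bias is broadly shared between wild type and ask1, but it does not cancel against the genome annotation, where a rare transcription factor counts the same as Rubisco. It limits claims about absence and proportions while leaving positive identifications intact.

I could therefore conclude that buds of both genotypes express a broad set of metabolic enzymes, ribosomal proteins and chaperones, along with many membrane-associated proteins, as expected of growing tissue. I would report these as the main classes in the detected, relatively abundant proteome and check predicted transmembrane segments before calling any protein integral. I would not read a scarcity of transcription factors, receptors or very hydrophobic proteins as lack of expression. For that descriptive purpose, the preparation is adequate.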